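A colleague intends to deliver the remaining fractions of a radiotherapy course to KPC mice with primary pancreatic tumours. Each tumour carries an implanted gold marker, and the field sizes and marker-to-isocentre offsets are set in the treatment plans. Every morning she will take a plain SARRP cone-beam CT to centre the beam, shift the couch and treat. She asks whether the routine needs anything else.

Finding the gold marker on each scan is the essential step, and it needs no contrast. Plain CT falls short when the pancreatic tumour itself must be seen, because it resembles the surrounding organs. For that task, one could inject Fenestra LC intravenously the previous day and outline the full mass, including its darker parts.

Here the scan serves only to centre the beam, and the radiopaque marker already supplies the position. She should keep the unenhanced scans, align to the marker with the planned offsets, and treat.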